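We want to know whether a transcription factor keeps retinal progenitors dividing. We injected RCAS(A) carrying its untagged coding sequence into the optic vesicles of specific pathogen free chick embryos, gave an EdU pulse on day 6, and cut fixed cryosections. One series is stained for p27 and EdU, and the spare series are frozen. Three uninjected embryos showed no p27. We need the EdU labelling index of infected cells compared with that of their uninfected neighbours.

Taking p27-positive cells as infected could shrink a real effect. Nearly all chickens inherit proviruses, some of which make Gag, including p27, in clone-like patches. Expression is common in certified eggs and differs between flockmates, so three blank embryos cannot clear the others.

Let a fraction f of p27-positive cells be truly infected, with labelling index I, and let the rest share their neighbours' index U. You measure M = fI + (1−f)U, so M−U = f(I−U). If half are infected, you lose half the effect. Since f is unknown and varies by embryo, you need a marker that brings it close to one.

The inherited loci belong to envelope subgroup E, while your vector is A. Stain spare sections with chicken anti-subgroup A serum overnight at 4°C, starting at 1:5000, then fluorescent anti-IgY. Support for this serum is thin, so check known infected tissue, a secondary-only slide and uninjected tissue, ideally Gag-positive. Alternatively, use an A-specific gp85 in situ probe. Recalculate both indices by envelope status, and confirm transgene expression separately.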